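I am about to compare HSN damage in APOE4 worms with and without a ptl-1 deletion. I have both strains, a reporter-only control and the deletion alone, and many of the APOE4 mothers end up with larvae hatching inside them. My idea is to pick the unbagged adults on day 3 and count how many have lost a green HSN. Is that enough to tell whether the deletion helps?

No. Picking unbagged worms discards the worst affected, and counting green cells misses neurons that are present but misshapen.

Put every imaging group on FUdR from mid-to-late L4, so internal larvae cannot distort the cell. On day 3, examine the axon between soma and vulval muscles in 80–100 animals per genotype. Controls will teach you the two acceptable routes: directly ventral, or anterior followed by a square ventral turn. An extra bend near 90°, an unusual diagonal near 45° or an anterior hook counts as abnormal. Divide abnormal by scored axons and run a chi-squared test. Expect APOE4 to raise that fraction roughly two- to threefold, and the deletion to bring it partway back.

Keep your cell count as a separate, blinded score alongside blebbing and beading. These signs sometimes follow dysfunction this early, but verify each absence with DIC, since either genetic change dims the reporter. Avoid substituting soma size, which the deletion alters by itself.

Support for axon scoring comes from a single laboratory, so check both scores against bagging in untreated siblings.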